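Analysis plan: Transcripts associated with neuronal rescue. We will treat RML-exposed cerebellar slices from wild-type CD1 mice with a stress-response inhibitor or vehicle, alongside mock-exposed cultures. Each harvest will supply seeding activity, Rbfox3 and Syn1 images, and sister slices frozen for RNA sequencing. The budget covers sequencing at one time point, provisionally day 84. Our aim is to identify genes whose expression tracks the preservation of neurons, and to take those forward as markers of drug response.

In wild-type slices, RML prions reach their plateau about two months before neurons and synapses are measurably lost, much as in the living animal. The plateau falls near week 11 and detectable loss near week 20. Sequencing on day 84 could reveal drug effects, but there would probably be no measured rescue to relate them to.

We will therefore sequence day 168 material, an age that healthy cultures can reach. Harvests will occur every four weeks, with most slices assigned to days 140 and 168 and a second batch maintained as insurance.

Before releasing RNA, we will average marker-positive area across three granule-layer fields per slice. Infected vehicle slices must fall below age-matched mocks. If they do not, the rescue analysis will be reported as inconclusive. If they do, we will estimate rescue as treated minus vehicle area in infected slices and relate it to expression in sister slices, allowing for differences in cell composition.

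Because the onset estimate has little replication behind it, we will inspect our earlier harvests for loss too.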